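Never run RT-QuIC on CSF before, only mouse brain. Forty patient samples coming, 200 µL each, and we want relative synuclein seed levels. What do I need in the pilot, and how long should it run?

Allow three to four weeks for about four pilot plates, using none of your study samples. CSF has far less seed than brain and can inhibit or speed the reaction depending on the assay, so your current conditions may not transfer.

1. Obtain three to five known positive and five negative CSF samples, ideally 1 mL each, plus pooled negative CSF as diluent for samples and any fibril standards.
2. Start with a published CSF protocol. The common Rocky Mountain version uses 15 µL CSF per 100 µL, with 0.1 mg/mL K23Q monomer, 40 mM phosphate at pH 8, 170 mM NaCl, 0.0015% SDS, 10 µM ThT and six 0.8 mm silica beads. Shake at 400 rpm, one minute on and one off, at 42 °C.
3. Run the first plate for 72 hours, then fix a cutoff before negatives rise, usually around 40 to 48 hours. Wild-type substrate may need different timing.
4. Spike the same dose of your brain seed into buffer and each donor's negative CSF separately to measure the direction and spread of the effect. Equal doses can rise hours apart between donors, probably partly because lipoproteins slow seeding, so allow for the slowest in your cutoff.
5. Test positives neat and at threefold dilutions to 1:81, in quadruplicate, on three days. This gives an SD50 and its repeatability.

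That series uses about 90 µL, leaving one repeat per patient, so aliquot at first thaw. Record red cell counts, since even invisible blood contamination can lengthen lags. Include one positive pool on every plate. If most positives disappear at 1:3, use lag time across eight neat wells as a rough ranking instead, treating differences within your donor spread as unresolved.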